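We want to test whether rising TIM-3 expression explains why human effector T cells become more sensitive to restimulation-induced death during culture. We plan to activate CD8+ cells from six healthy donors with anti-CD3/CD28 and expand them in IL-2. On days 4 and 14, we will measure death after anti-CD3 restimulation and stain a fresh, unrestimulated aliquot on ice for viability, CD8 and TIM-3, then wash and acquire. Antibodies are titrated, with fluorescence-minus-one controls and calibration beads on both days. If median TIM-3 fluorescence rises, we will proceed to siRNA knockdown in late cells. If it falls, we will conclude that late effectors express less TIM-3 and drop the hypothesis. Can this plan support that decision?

Your titration, fluorescence-minus-one controls and beads should cover background and instrument drift between days, and six paired donors can reveal a consistent change. Staining an unrestimulated aliquot also avoids measuring only the survivors of restimulation. A rise would be just a correlation, but your knockdown would then test causation, so that branch holds up.

The other branch asks more of the measurement, because you would treat a fall as lower expression and stop. Antibody applied to intact cells on ice reports only the TIM-3 on their surface. TIM-3 can also reside in intracellular compartments and be shed from the membrane, and there is no reason to assume that its distribution is the same in day 4 blasts and day 14 effectors. Late cells are also likely to be smaller, which can lower fluorescence per cell. Surface staining could therefore fall while total protein holds steady or rises.

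Would an internal pool matter to your hypothesis? It could, since vesicular TIM-3 still has its signaling tail facing the cytoplasm and could also be delivered to the surface upon restimulation. I can't say that your cells hold such a pool, but none of your controls would detect it, and the death assay cannot tell you whether TIM-3 is involved. You could abandon a correct hypothesis on the strength of a technically excellent stain.

So the plan supports proceeding after a rise, but not dropping the idea after a fall. On both days, add a parallel fixed and permeabilized aliquot to measure total TIM-3, using an antibody validated for those conditions and its own matched background control. Proceed to knockdown if either surface or total TIM-3 rises, and drop the rising-expression explanation only if neither does.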